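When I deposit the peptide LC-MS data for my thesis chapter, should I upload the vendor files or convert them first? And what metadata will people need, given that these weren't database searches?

Upload both. The vendor files preserve everything the instrument recorded, while mzML lets anyone open the data. Convert with ProteoWizard msConvert, putting vendor peak picking first in the filter list if you want centroided spectra, and check that a known peptide looks right afterwards. Zip any folder-based vendor formats intact.

I'd use MassIVE, which accepts datasets without search results as partial submissions. Zenodo or your university repository also works well for a small set that mainly needs a DOI.

The most useful metadata is a table linking each file to its sample, reaction conditions, replicate and thesis figure, including blanks and controls. In place of search results, list the expected peptides and side products with their sequences, modifications, formulas, charge states, calculated and observed m/z, and retention times. Define any nonstandard residues and say whether masses are monoisotopic or average.

Add a README covering sample cleanup, column, solvents, gradient, instrument, polarity, scan range, resolution, calibration and any fragmentation settings. Explain how you assigned and quantified peaks, including software versions, extraction tolerance, internal standards and whether you assumed equal ionisation. Mark which assignments rest on mass alone, and include peak areas and scripts.

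Keep the deposit private until you're ready, and test the reviewer login before giving it to your examiners.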